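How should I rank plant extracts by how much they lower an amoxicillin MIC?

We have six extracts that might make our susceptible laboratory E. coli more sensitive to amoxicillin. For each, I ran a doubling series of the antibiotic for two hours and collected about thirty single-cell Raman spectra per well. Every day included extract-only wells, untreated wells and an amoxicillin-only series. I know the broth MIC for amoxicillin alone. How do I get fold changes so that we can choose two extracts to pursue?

Estimate each MIC by classifying control-subtracted cells individually with a nonlinear model and finding the dose where their majority vote flips.

Your ranking depends on wells near the MIC, where amoxicillin can divide cells into three groups. One gains nucleic-acid intensity and loses protein intensity, one moves the opposite way, and one looks untreated. A well's average can then look almost normal, inflating its apparent MIC. A linear classifier also struggles, since responders lie on both sides of the unchanged cells.

1. Correct the background, keep 650–1750 cm⁻¹ and normalise.

2. Calculate dᵢ = xᵢ − mean(controls) for every cell, including controls. Match strain and day, using the extract-only well for each extract's series.

3. Run principal component analysis on the differences and draw histograms of the leading scores. Look for two tails, with extra variance at 783, 1240, 1483 and 1574 cm⁻¹ (nucleic acids) and 1125 and 1443 cm⁻¹ (protein). Retain both tails.

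4. In the amoxicillin-only data, label untreated cells "no effect" and cells at inhibitory doses "effect", even if some look normal. Save lower doses for testing.

5. Fit a support vector machine to the full differences with K(d,d′) = exp(−γ‖d−d′‖²). Tune γ and the cost inside the training folds.

6. Classify the cells and take each well's majority. Eleven treated cells and eleven controls are a reasonable starting point, but subsample both to check stability.

7. Read the MIC where "effect" starts winning, expecting erratic votes just below it. Divide the amoxicillin-only MIC by the MIC with extract to get your fold change.

8. Validate on held-out days, comparing with averaging on identical folds. If you have a resistant strain, confirm that it votes "no effect" below its MIC.

Allow about one doubling of uncertainty per MIC, so treat twofold gaps as ties. The method has little validation and may not transfer to mixtures, so confirm your chosen extracts by broth dilution.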